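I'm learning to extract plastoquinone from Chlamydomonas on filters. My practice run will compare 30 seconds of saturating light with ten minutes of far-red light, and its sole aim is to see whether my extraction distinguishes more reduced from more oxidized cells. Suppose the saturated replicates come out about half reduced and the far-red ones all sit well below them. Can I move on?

Brief saturation can leave less plastoquinone reduced than longer, gentler light does. In one CO₂-supplemented, photoautotrophic Chlamydomonas strain on filters, it gives about half, against roughly two-thirds after five minutes of weak white light favoring photosystem II. That matters when the saturated sample is taken as the maximum for other illuminated samples.

You only need two treatments that differ, and neither has to be an extreme. Divide plastoquinol by total plastoquinone for each extract and compare the groups as usual. If they separate as you describe, count the practice run a success and proceed.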